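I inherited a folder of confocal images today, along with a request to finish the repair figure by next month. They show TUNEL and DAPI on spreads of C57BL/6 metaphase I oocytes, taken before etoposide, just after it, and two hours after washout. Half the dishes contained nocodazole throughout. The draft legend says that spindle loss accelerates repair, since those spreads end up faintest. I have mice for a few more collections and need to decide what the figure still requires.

Ordinarily I would equate lost TUNEL signal with repaired breaks, but that assumes the breaks stay equally easy to label, and here it could reverse the answer. Damaged bivalents left without microtubules lose their organisation and can stain faintly while still broken. Restricted enzyme access is only the inferred reason, so I need to measure the damage independently.

The existing controls cannot settle it. The drug-only oocytes had no damage, and the freshly damaged ones had no time recovering without a spindle. Both could look perfect while the final time point misleads me.

I will start with the DAPI images, counting cruciform bivalents blind to treatment. If the recovered groups differ in shape, I cannot trust their intensity comparison.

The new collections should go mainly to comets, where lysis takes enzyme access out of the question. I will repeat all three time points with and without nocodazole and split each group between comets and spreads. On the spreads I will score shape and the fraction of normal SMC3 and SMC4 axes before measuring TUNEL. Alkaline comets also pick up single-strand lesions, so I need neutral ones too if the legend specifies double-strand breaks.

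For each arm, assay and replicate, I will work out (recovered − undamaged)/(freshly damaged − undamaged). The word "accelerates" stays only if the comets agree. Lasting tails beside faint, disorganised bivalents would mean TUNEL missed damage, and there is no established factor to correct it.

With spare oocytes I will check the chromosome-to-pole ratio of phosphorylated MDC1, expecting nocodazole to blunt its rise after damage. I will also add a taxol arm, where stabilised microtubules should limit the disruption.

Meanwhile, my legend will say that the lower signal probably reflects reduced labelling and does not demonstrate better repair. I cannot claim impaired repair from these images either.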